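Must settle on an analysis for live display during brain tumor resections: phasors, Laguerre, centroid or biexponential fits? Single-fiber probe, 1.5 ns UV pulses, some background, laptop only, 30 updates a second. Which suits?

I'd use phasors for the live display. They need no iterative fitting or decay model, run easily at 30 updates a second on a laptop, and make background contamination visible as a pull toward its own position.

1. Record a probe blank to see when your background arrives. In cladding-launched, germanium-core double-clad fiber, it is mainly a burst from the launch end, leading the tissue signal by about 10 ns per meter, so around 1.6 m can be enough to gate it out. If your blank isn't flat in the tissue window, subtract it from each waveform, scaled to the early fiber signal. Remove the pre-pulse baseline either way, and test under the actual operating lights.
2. Calibrate each channel at working gain with a known standard, such as POPOP in ethanol at about 1.3 ns. This corrects for your pulse width and detector response.
3. Use a fixed window covering the tissue pulse's whole rise and decay, and a frequency around 50 to 80 MHz, which suits lifetimes of a few nanoseconds.
4. Display phase lifetime on a fixed color scale, averaging about three frames. Gray out weak or saturated readings so blood or a lifted probe doesn't produce a convincing false color.

Laguerre is the close alternative and is also fast enough. Choose it if you need the deconvolved decay or want to match an existing Laguerre-trained classifier. Centroid is simplest when signals are strong and the background gates out cleanly, but it is sensitive to residual background and window choice. Biexponential fits are unstable at low signal, especially for components shorter than your pulse, so save the raw waveforms and run those afterward.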